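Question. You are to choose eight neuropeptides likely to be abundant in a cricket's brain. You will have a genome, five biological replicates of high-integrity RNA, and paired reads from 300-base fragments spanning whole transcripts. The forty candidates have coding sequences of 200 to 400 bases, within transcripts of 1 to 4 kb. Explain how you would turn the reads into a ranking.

Model answer. Degradation during dissection would worry most people, but the RNA is stated to be intact.

The difficulty is that the relevant part of each measured object is small. A figure for the whole then absorbs everything else, and overstates the part wherever the rest contributes heavily. In sludge tests, for example, counting all lost dissolved carbon as biodegraded can flatter a polymer, probably because some merely sticks to surfaces.

Default transcript TPM would likewise count untranslated reads as evidence for peptide. Genes with disproportionately deep UTR coverage would rise, displacing better candidates. This occurs in some ant gland genes, for unknown reasons, so in crickets it is something to check.

I would rank on coding coverage, since a long, heavily read 3′ UTR can lift a barely produced peptide towards the top. After splice-aware alignment to the genome, I would verify coding boundaries and divide the bases aligned within them by coding length, counting overlapping mates once. I would avoid mapping to isolated coding sequences, which here are about as short as the fragments. Depths would be normalised per library and averaged. Finally, I would inspect the leaders' coverage, compare UTR-to-coding depth with transcripts of similar length, and choose eight with reads across their mature peptides.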